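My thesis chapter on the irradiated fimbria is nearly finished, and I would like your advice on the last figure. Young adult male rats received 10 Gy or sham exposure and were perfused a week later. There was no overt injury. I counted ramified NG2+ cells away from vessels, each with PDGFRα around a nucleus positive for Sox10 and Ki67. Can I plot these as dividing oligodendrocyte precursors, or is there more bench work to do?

Plot them as dividing precursors, with one density per rat, and compare the groups as usual. Excluding Iba1+ cells is necessary when identity rests on NG2 and morphology, because dividing microglia can be ramified and NG2+ without overt injury, and they become about eight times as common in young adult rats a week after this dose. Your cells also had to show PDGFRα and nuclear Sox10, an oligodendrocyte lineage marker that microglia lack. Microglia are therefore already outside your count, and the figure needs no additional staining.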